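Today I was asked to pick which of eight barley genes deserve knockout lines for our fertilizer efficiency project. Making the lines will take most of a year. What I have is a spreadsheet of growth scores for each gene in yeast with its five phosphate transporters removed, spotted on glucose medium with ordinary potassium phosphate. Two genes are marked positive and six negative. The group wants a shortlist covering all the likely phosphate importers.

My shortlist depends on those six negatives, and any could be an importer too weak to support yeast by itself. Before dropping them, I'll retest at 0, 0.1, 1 and 10 mM phosphate, both with and without 1 mM glycerol-3-phosphate to provide background growth. The same supplement goes into precultures, followed by washing and four hours of phosphorus starvation. Any gene that beats the empty vector on the same plate in a phosphate-dependent way stays in contention. Evidence for this approach is thin, so I'll verify additions by tracer uptake. Their importance in barley will still need testing in plants.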